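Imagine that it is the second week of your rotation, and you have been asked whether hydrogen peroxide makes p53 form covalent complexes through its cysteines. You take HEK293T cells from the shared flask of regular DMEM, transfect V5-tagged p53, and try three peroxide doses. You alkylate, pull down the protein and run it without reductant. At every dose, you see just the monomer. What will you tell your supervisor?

Say that you need to grow the cells differently before answering. Regular DMEM typically holds 25 millimolar glucose, enough to hide these complexes almost completely. Culture the cells beforehand at 5.6 millimolar, and keep them there when you add peroxide. The signal can then rival that from the thiol oxidant diamide. Merely dosing your old cultures in saline buffer will not bring it out. We have only narrow evidence here, and no established adaptation period, so try overnight and a few days, beside high-glucose dishes, with untreated controls throughout.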